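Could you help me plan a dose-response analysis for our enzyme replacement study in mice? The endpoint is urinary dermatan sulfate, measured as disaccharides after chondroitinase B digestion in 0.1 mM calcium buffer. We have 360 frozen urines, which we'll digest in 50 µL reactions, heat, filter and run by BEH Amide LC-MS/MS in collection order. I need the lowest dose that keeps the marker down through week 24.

Ordinarily you would fit those concentrations directly, but your workup could mimic late relapse. BEH Amide reportedly loses resolution quickly with calcium-containing digests lacking EDTA, and coeluting isomers can inflate later injections.

Protect the column first: add 2.6 µL of 50 mM EDTA to each completed digest before heating. Confirm that the resulting 2.5 mM exceeds calcium plus magnesium, counting urine's contribution. Filter through regenerated cellulose, as polyethersulfone and polypropylene can leach polymers. Evidence is limited, so validate in urine, randomize injections and verify pooled-control resolution before fitting doses.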